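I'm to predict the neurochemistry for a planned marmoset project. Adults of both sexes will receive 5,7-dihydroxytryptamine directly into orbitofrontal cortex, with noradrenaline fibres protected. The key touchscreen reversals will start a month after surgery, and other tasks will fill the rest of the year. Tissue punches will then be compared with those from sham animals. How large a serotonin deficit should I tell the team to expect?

Eleven months separate the state we care about from its measurement. When a difference is measured long after it appears, the lagging group may have had time to close the gap. Immunologists meet this when a weakly signalling T cell receptor, given all night, builds up as much activation marker as a strong one, although the two differ clearly at four hours.

Our lagging group would be the lesioned animals. A cortical infusion should leave most serotonin cell bodies alive, and their axons can probably regrow. The punches could then understate the early deficit, and we might wrongly decide that the surgery had failed.

In rats, orbitofrontal serotonin can be down by about 80% at three weeks yet fully restored by about three months, while medial prefrontal cortex remains partly depleted. Marmosets can recover too, but I can't borrow the rat timetable. I'll tell the team that a value near sham is plausible, and is no ground for excluding an animal. To settle it, I'll propose a pilot of the timing and a separate verification group, with identical infusions and its own shams, collected at one month. Its size should come from the deficit and variance expected at that stage.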